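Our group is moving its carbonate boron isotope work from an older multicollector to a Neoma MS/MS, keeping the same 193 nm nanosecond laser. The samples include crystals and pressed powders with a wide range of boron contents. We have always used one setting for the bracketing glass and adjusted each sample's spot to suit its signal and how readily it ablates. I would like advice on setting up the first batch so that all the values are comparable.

Replace the individual adjustments with a single beam size for samples and glass. Two lessons from older multicollectors fail here. An oversized sample beam tends to increase δ11B on the Neoma MS/MS, where you would previously have expected a decrease. Also, reducing the spot on fast-ablating powders to equalise mass sacrifices precision without improving accuracy.

Let the carbonate with the least boron decide the size. Aim for around 40 mV of 11B on 10^11 Ω amplifiers, which usually gives precision better than 1‰. A sound starting range is 50–80 μm at 4.5 J/cm² and 12 Hz. Keep all diameters within 10 μm, and use one fluence, repetition rate and ablation mode throughout. Whenever a sample needs a wider beam, widen the glass beam with it.

After any such change, run secondary standards spanning your crystals, powders and B/Ca ratios. Their offsets from accepted values should stay inside combined uncertainty and be unrelated to signal or B/Ca.

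Experience of the reversed bias is still limited. Test it by stepping a uniform carbonate through several diameters against an unchanged glass beam.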